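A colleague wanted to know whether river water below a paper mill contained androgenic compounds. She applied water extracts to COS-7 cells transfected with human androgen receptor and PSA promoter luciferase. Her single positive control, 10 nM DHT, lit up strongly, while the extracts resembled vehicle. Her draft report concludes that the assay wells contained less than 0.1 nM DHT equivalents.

That detection limit is unsupported. Depending on its promoter, a reporter can switch on steeply, far above the concentrations that receptor affinity suggests. PSA in COS-7 cells may be bright at 10 nM DHT and nearly dark at 1 nM, so her limit could be tenfold too low or worse. She should retest the extracts with a tandem hormone response element reporter, which should respond well at 1 nM. Because findings vary among laboratories, she should run 0.1, 1, 2, 3, 5 and 10 nM standards on both reporters and quote the lowest dose reliably above vehicle.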